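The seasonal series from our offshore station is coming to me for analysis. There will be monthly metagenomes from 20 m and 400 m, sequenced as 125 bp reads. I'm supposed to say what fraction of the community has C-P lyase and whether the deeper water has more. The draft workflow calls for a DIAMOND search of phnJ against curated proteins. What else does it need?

The workflow assumes that phnJ's partners would tell the same story, and in ocean reads like these they often don't. Surface phnJ commonly sits near ten times phnI, with phnM also well below it. Pooled across oceans, phnI decreases downward while the other two edge upward. Curation doesn't prevent this, and it touches both of my questions.

So I need all three genes, with identity floors of 50% for phnI, 60% for phnJ and 55% for phnM. For each, I'll divide hits by gene length and mean copies per carrier genome. My denominator will be the mean of hits over length for recA, atpD, tufA, gyrB and hsp70.

Then comes the part that counts. Month by month, do the three match in size, in best-hit taxonomy and in which depth is higher?

It would be tempting to call phnI the conservative answer, but missing references could be depressing it, just as stray protein fragments could be raising phnJ. I'll quote a fraction or depth difference for months when the genes agree on it, and plot the others as three unreconciled estimates.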